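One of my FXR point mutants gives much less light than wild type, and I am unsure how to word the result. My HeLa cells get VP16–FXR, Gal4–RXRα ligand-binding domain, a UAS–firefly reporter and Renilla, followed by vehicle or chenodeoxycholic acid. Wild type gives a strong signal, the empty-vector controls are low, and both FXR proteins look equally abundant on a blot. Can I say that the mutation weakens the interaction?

You can. False negatives from a shortage of RXR are a concern when Gal4 carries a coactivator and FXR must find its dimer partner among the cell's own proteins. Your Gal4 fusion is RXRα itself, so you already supply the partner and are measuring dimerization. Extra unfused RXR would only compete for FXR.

Compare mutant and wild-type firefly/Renilla ratios under each treatment, using independent transfections. Given equal expression and clean controls, a reproducible drop supports reduced association with RXRα in this assay.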